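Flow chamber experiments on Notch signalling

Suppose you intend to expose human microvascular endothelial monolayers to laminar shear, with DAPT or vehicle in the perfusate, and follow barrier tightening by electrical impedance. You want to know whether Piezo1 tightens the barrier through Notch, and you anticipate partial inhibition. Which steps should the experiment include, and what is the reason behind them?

DAPT will be present while Piezo1 is being activated. In static human cardiac microvascular cultures, DAPT given with 0.5 µM of the Piezo1 agonist Yoda1 reduces the calcium response, by about 30% on limited evidence. The cause is unknown: the drug might act off target, or γ-secretase might support calcium entry. The effect isn't established under shear, nor is it known whether such a drop can blunt a downstream response. These steps work either way.

1. Record calcium in the chamber with each inhibitor and its vehicle, matching the barrier assay's cells, flow, doses and timing. This matters most, because impedance cannot distinguish weaker stimulation from blocked Notch. Load 2 µM fura-2-AM for one hour, wash for 30 minutes and take a 60-second baseline before applying shear. Include unstimulated chambers.

2. Compare areas under the baseline-subtracted 340/380 ratio. Do not deduct a percentage loss from the barrier result, since the two need not scale together.

3. Run both assays with 5 µM GI254023X. In the static cultures, this ADAM10 inhibitor suppresses Notch1 cleavage as 10 µM DAPT does, without detectably affecting calcium.

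4. Verify inhibition, so that a negative result means something. With 0.2 µM Yoda1 as a test stimulus, measure cleaved Notch1 at 30 minutes and HES1, HEY1 and DLL4 mRNA at two hours. Normalise to the shared vehicle control, because both drugs lower resting cleavage and near-background baselines distort fold changes.

5. Consider NOTCH1 knockdown for a claim about Notch1 itself, as both proteases cut other proteins. Recheck calcium after any knockdown.

If DAPT spares calcium under flow, this confound is unlikely. If calcium falls, attribute tightening to the pathway only when a blocker that spares calcium in your chamber also reduces it. Record an effect of DAPT alone as inconclusive, possibly reflecting the weaker calcium signal.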